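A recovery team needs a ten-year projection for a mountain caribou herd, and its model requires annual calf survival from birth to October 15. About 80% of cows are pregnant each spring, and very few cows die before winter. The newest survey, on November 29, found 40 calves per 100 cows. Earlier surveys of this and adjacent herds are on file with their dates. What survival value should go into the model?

Most people would divide 0.40 by 0.80 and call 0.50 a cautious input, since more calves were alive in October. To see why that can fail, write

observed calves per cow = f × S(t) × v(t).

Here f is the proportion pregnant, S is survival to day t, and v is the detectability of calves relative to cows. If mothers enter visible groups late, an untested but plausible behavior, v can rise faster than S falls. Late surveys then look like good years.

Treating the product as roughly linear in t, with slope b in calves per cow per day, gives

October 15 survival ≈ (0.40 − 45b)/0.80.

Obtain b by regressing archived ratios on day and year with random herd intercepts. Separate growth from decline, and confirm that the dates span October 15 and do not simply track year.

The correction can be large: a hypothetical b of 0.003 turns 0.50 into 0.33. Adjust every year, then run projections at both confidence limits of b, significant or not, including sampling error. This makes years comparable without guaranteeing that v equals one, so check the absolute level against collared calves.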